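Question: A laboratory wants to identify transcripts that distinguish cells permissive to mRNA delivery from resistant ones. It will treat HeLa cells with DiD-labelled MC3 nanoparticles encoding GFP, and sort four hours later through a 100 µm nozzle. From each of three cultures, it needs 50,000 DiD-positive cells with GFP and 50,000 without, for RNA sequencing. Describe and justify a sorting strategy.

Model answer: One group is defined by a missing response to a potentially injurious treatment. Selecting for absence concentrates any cells too damaged to respond, even if they are a minority overall. The GFP-negative tube could thus be rich in dying cells, and consequences of injury would be misread as causes of resistance.

Such particles can rapidly produce damaged cells with diminished forward scatter, almost normal particle fluorescence and very little reporter. A fixable dye is not automatically sufficient: eFluor 450 can leave about half unflagged, while propidium iodide and Annexin V together label essentially all.

After removing debris and doublets, compare scatter with untreated cells and gate the main and low-forward-scatter populations separately. Stain unfixed cells with 5 µg/mL propidium iodide and a titrated, spectrally compatible Annexin V for 15–30 minutes, keeping them in calcium-containing buffer without washing. Back-gate the DiD-positive, GFP-negative events to see how many are damaged, and record that number. Collect both sequencing samples only from the main population that is negative for both stains.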